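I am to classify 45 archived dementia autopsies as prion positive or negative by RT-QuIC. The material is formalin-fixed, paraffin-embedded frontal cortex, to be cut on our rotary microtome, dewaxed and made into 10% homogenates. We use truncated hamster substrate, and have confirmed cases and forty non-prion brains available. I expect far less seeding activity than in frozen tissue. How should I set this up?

With so little activity, I'm tempted to feed an amplifying assay as much sample as possible. But extra input helps only if negatives stay quiet, and amplification can turn a stray seed or a spontaneous start into a convincing signal.

Dewaxed brain does amplify at tissue dilutions of 10⁻² and 10⁻³, probably because the solvents remove inhibitors. In some laboratories, though, negatives react there too, for unknown reasons. The microtome can also pass prions between blocks. Either way, I could give someone a diagnosis they never had.

So I'll trim each block's face with a new blade and take the sample with another. I'll titrate positives, including weak ones, and all forty identically processed negatives from 10⁻² to 10⁻⁸, recutting any negative that reacts before choosing settings. Then I'll fix the one dilution that best separates the groups, trying 10⁻⁴ first, which is 1:1,000 of my homogenate. A positive will need at least two of four wells rising, and an average maximum fluorescence more than five standard deviations above the negative mean.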